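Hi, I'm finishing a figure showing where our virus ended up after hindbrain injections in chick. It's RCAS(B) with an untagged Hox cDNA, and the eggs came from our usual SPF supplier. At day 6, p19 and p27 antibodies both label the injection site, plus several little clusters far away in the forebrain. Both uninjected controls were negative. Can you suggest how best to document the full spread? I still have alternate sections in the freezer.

Use those spare sections to map subgroup B envelope, with a specific antiserum or an in situ probe against the B-specific regions of gp85. Check the reagent on known infected tissue and, ideally, uninjected Gag-positive tissue.

Your forebrain clusters could be native to the embryo. Endogenous subgroup E proviruses frequently express both p19 and p27 in SPF chicks, producing convincing false clones. Some flockmates do this and others don't, so two negative controls settle nothing. Draw only envelope-positive areas as infected, and apply that rule at the injection site too.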